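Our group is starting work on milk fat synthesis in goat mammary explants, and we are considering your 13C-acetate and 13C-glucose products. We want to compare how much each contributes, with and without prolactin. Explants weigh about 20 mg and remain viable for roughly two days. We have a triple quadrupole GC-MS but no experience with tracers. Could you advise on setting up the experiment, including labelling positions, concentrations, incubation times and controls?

I'd run parallel incubations with [1,2-13C2]acetate or [U-13C6]glucose, each with and without prolactin. Start with 2 mM acetate and 5 mM glucose throughout, replacing only one with tracer.

Culture explants for 24 hours in serum-free medium with insulin (5 µg/mL) and hydrocortisone (1 µg/mL), with or without prolactin (1 µg/mL). Then label for six hours, after piloting two, four and eight. Use triplicate wells from at least four goats, plus unlabelled controls and extraction blanks.

Rinse explants well to remove stored milk. Prepare fatty acid methyl esters in glass, avoiding evaporation, which loses short chains. Measure molecular ion clusters by selected ion monitoring, correcting for natural abundance with IsoCor.

Expect acetate to dominate fatty acid labelling. Glucose mainly supplies glycerol and NADPH in ruminants, so measure triglyceride glycerol too.

Stored fat dilutes the label and can hide active synthesis. If pilot enrichment stays within the scatter of unlabelled controls, label for longer or use 14C, which has negligible natural background.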